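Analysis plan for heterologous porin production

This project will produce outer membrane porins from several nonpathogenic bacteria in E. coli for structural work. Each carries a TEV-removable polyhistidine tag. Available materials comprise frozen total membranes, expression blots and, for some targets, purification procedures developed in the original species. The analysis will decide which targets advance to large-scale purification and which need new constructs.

Conventional triage strips the inner membrane with sarkosyl, screens detergents on the residue and labels insoluble targets misfolded. Its weakness is that sarkosyl may itself cause the insolubility, even where the procedure succeeds in the original species. Additional detergents tested on that residue share the same confound.

No target will therefore be rejected before direct extraction has been tried. Pretreated and untreated membranes will each be extracted with 1% SB3-14 and, separately, 5% Elugent, then centrifuged at 100,000 × g for one hour. Immunoblots will compare equivalent loadings of every soluble and insoluble fraction, including the sarkosyl supernatant.

Targets recovered better without pretreatment will proceed from total membranes, with affinity and size-exclusion chromatography removing inner membrane proteins. Those recovered well after sarkosyl will keep that step. Support for the effect is sparse, so decisions will be made per target.

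Detergents must also permit tag removal in a trial digest, because TEV can be inactive in SB3-14. Folding calls will await purified protein and rest on oligomeric state and heat-dependent gel mobility.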